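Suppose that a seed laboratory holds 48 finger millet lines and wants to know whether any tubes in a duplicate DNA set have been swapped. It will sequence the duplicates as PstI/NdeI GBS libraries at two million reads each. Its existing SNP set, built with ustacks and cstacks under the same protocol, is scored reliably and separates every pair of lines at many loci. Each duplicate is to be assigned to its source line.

**1. When would the way this marker set was built be a concern?**

It would matter if the answer depended on recovering as many loci as possible, as in dense mapping. From about a million reads per sample upward, some finger millet PstI/NdeI libraries lose shared tags in cstacks, with nothing to signal the loss. A reference that retains nearly identical tags also yields fewer SNPs.

For such a project, one would gather the consensus sequences, marked by sample, into an artificial FASTQ file and merge them using ustacks with -m 1. One would then filter at 50% or 70% presence, compare the survivors with blastn, and keep a single tag from each group at 98% identity or higher before aligning reads.

**2. Does that concern affect the search for swapped tubes?**

It does not, because the existing SNPs already tell every line from every other. The catalog may well lack some tags, but an absent tag only means one less place at which to compare samples. A duplicate will still agree with its source at the retained markers and differ from the other 47 lines. Rebuilding the reference would take time and leave the assignments unchanged.

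**3. What should the laboratory do?**

It should demultiplex and trim the new reads as it does for the originals, run ustacks on each duplicate, and match the loci to the existing catalog with sstacks. Next it should call genotypes at the established SNPs, repeating any library with too few calls to compare.

For every duplicate and original, concordance is the number of identical genotypes divided by the number of SNPs called in both. A true pair should agree almost completely and stand clear of the next best match. The laboratory should keep its cstacks markers and correct the record for any tube that clearly matches a line other than the one on its label.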